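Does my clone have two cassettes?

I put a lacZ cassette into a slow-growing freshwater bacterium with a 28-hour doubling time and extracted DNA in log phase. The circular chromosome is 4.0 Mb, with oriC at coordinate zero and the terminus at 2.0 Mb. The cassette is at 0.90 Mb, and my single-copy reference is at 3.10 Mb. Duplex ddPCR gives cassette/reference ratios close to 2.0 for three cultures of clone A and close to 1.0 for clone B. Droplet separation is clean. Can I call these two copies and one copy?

Yes, that is the right reading.

The thing to check with DNA from growing bacteria is whether one locus gets replicated earlier than the other. A single insert near the origin can read around 1.5 against a gene near the terminus, even in cells that take more than a day to divide. With that layout you would need a reference next to the insert and a wild-type measurement of the bias.

Your loci, however, are each 0.90 Mb from oriC, one on either arm. Both are 45% of the way to the terminus, so the forks reach them at about the same time. The expected single-copy ratio is 2^[(C/τ)(x_reference − x_insert)], where C/τ is replication time over doubling time and x is that fractional distance. Your exponent is zero, which gives 1.

Keep your reference, calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_cassette/λ_reference without correction. Take clone B forward after the usual PCR across the locus. If you want to understand clone A, test it for vector backbone or a second insertion.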